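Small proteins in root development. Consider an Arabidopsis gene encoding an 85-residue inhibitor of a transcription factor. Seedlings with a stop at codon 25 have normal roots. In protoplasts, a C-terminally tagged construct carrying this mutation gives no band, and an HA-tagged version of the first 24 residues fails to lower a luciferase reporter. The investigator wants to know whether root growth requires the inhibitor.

Neither assay has examined the molecule that the seedlings make. Translation ends before the blot's tag, leaving an invisible peptide. Adding HA lengthens that peptide by more than a third and could destroy otherwise complete activity. How often this happens is unknown, as the evidence is limited, but it can be tested directly.

First list the allele's possible products, including those from downstream in-frame starts. Then build a null that makes none, preferably through small substitutions that keep the transcript nearly unchanged. Assay wild type, the exact untagged mutant, the null and empty vector in the same protoplast preparation. From normalized luciferase signals, retained activity is (null − mutant)/(null − wild type). Results around zero support loss of inhibition, whereas results around one or higher show that it survives. Any fusion must match its untagged counterpart before it can be trusted.

Finally, examine roots in null plants. Normal roots establish dispensability under those conditions. A defect confined to the null calls for rescue with the untagged fragment. Until then, the requirement remains unresolved.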